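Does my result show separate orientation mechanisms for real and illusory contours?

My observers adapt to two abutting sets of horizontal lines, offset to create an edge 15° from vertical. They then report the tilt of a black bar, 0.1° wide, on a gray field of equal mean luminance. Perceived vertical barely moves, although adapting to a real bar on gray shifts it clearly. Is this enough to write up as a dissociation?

Not yet, because your test removes the surrounding lines as well as changing the contour. Tilt aftereffects weaken when adaptor and test backgrounds differ, even at equal mean luminance. Dividing by the bar-to-bar effect cannot help, since only that condition had matching backgrounds.

Draw the bar over continuous horizontal lines without offsets, placed midway between the adaptor's line positions. Keep the inducers' width, spacing and luminance, and the same field luminance and aperture.

To check intersections, add a version with a 0.5° clear strip around the bar, jittering line ends by up to 0.3°. For mismatched comparisons at equal mean luminance, use gray and randomly displaced short vertical lines, equating total line length with the clear-strip version.

Counterbalance blocks and fit a logistic curve for each condition. Subtract each background's own unadapted midpoint from its adapted midpoint, then compare matched and mismatched shifts within observers. Check for shallower slopes, in case lines just make judgments harder.

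Any recovered transfer will probably remain well below the bar-to-bar effect. The evidence rests on few observers, so estimate its size yourself.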